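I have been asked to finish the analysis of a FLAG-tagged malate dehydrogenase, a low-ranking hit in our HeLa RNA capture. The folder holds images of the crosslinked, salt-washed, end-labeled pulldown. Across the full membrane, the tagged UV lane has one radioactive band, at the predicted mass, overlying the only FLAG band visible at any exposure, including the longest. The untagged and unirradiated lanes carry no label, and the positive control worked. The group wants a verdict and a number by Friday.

Do I need more than the ordinary calculation? I would if label sat away from the main band, since a weak hit can bind through a scarce form that migrates differently and needs its own score. Here, though, all the label overlies the sole FLAG species, even on long exposure, so I have nothing to separate.

I will subtract local background from that band's radioactivity and divide by its FLAG signal from an unsaturated image. With the controls clean, I can report that the protein crosslinks to RNA at its expected size.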